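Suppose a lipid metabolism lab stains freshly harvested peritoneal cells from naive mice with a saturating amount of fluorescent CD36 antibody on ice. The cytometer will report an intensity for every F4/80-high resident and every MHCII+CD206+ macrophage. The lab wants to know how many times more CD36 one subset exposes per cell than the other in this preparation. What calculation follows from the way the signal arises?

Cold, intact cells bind antibody only on their exterior. At saturation, mean intensity is therefore F = B + kS, where B is background, S is surface CD36 per cell, and k is a constant shared by both subsets.

Extending S to fatty acid uptake would fail, since the dimmer MHCII+CD206+ cells take up more. Here the requested quantity is S itself, so the ordinary stain answers the question.

Measure each subset's B with the CD36 antibody omitted. Dividing cancels k, so report (F − B) for residents over (F − B) for MHCII+CD206+ cells in each mouse.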